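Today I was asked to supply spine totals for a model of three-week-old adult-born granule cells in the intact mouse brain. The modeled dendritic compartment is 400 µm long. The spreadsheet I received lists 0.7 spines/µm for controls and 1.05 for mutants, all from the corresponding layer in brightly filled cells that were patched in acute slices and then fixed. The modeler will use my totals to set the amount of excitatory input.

Simply multiplying by length would give 280 and 420 spines, possibly little more than half the perfusion-fixed totals. Young granule cells can show that deficit after slicing and filling, however bright they look. I should use perfused densities matched for age and layer. Until I have them, dividing by 0.56 gives provisional totals of 500 and 750. That factor is weakly established, so I will also try 0.4 and 0.75 and request perfused tissue to check it. Because the drop appears proportional, I trust the 1.5-fold ratio more than either total.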